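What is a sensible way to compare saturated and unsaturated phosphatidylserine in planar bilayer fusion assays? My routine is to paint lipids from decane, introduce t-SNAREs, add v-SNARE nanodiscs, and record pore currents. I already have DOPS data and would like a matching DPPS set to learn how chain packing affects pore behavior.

Pore currents reflect the lipids that actually reach the bilayer, and painting reliably delivers only dissolved ones. Decane dissolves DPPS poorly, while a soluble substitute such as DOPS packs differently. Start from water instead. Blend 5 µL of aqueous lipids (30 mM) with 1 µL of t-SNARE liposomes and dry the drop across the aperture for 60 minutes under vacuum. Rehydrate from the trans side, force buffer through the blockage, fill cis, and close the hole with a brush carrying only decane. Collect fresh DOPS data by this route so that preparation cannot explain any difference.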